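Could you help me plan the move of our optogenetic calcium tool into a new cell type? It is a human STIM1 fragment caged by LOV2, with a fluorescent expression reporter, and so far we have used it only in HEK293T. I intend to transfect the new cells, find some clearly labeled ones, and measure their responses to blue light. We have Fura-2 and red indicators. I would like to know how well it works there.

Choose cells across the entire labeling range, and keep the nonresponders. When this kind of tool depends on the host's Orai, heavily expressing cells can respond worst, even though practically all expressing HEK293T cells respond. That pattern rests on a single β-cell line, and several other cell types do well with the actuator alone, so test it directly.

1. Prepare the actuator alone and with human Orai1 on a shared transcript. Keep both components from the same species.
2. Take an unstimulated baseline, F0, using a red indicator and a near-infrared reporter. Fura-2 excitation can activate LOV2, so only its first ratio frame represents rest.
3. Calculate (F − F0)/F0 at one fixed time, initially about 100 seconds.
4. Graph this against reporter intensity for each construct, and run a two-sided correlation test. Graph resting signal too, because high baselines reduce normalized responses.
5. If the actuator alone trends downward, lower its expression or use the paired construct at a modest dose. Added channel should let bright and dim cells respond similarly, which you should confirm.

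If you are studying the native channels themselves, titrate the actuator and leave out the extra Orai1.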